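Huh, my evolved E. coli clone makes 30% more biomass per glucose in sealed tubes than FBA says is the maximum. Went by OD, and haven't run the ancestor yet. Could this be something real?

It could be, but first suspect the OD conversion and the model's maximum. Dry weight per OD unit depends on the spectrophotometer and on cell size and shape, which often change during evolution, so a borrowed factor can easily be 30% off.

The FBA maximum depends on maintenance ATP values often fitted to aerobic cultures. These can overcharge fast anaerobic growth enough for ordinary E. coli to beat the prediction by your margin. That may not hold for your strain and model, so check against the ancestor.

Next most likely is oxygen. Sealed tubes aren't necessarily anaerobic, and 10 mL of air holds about 85 µmol of oxygen, plenty to raise the yield of a small culture. Also check for carbon the model wasn't given, such as yeast extract or LB carryover.

Run the ancestor alongside the clone, in triplicate, in nitrogen-flushed minimal medium under butyl stoppers, with a no-glucose control. Read OD diluted to below about 0.4, measure the glucose actually consumed, and weigh washed, dried cells from enough culture to give at least 10 to 20 mg. Save supernatant for HPLC.

If the excess vanishes by weight, it was optical, and if it vanishes in OD too after flushing, it was oxygen. If both strains still beat the model, refit both growth-associated and non-growth maintenance to anaerobic data. If the clone beats the ancestor by weight, with less carbon in fermentation products and a balance that closes, you probably have a real gain that is worth sequencing.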